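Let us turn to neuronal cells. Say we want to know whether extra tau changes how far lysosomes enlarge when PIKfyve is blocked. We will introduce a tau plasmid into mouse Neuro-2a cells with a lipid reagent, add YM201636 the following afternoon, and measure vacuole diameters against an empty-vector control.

Before you reach for the drug, wash every dish at least three times with complete medium. Why? Informal observation tells us that YM201636 easily forms a precipitate alongside transfection reagents, and whatever precipitates is lost from your dose. Swollen lysosomes won't reveal that loss, since in HeLa cells a mere 100 nM produces a mild effect in four hours. The washes work in HeLa, so they are our starting point for Neuro-2a, whose sensitivity may differ. Wash, add the inhibitor in fresh medium, and check microscopically for precipitate before you measure any diameters.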